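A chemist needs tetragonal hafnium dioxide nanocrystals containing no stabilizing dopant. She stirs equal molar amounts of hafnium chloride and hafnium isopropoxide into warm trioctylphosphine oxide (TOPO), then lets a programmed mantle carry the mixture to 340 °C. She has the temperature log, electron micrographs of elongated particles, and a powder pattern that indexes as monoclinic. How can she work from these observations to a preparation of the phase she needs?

Start from the fact that a crystal reflects the conditions in which it began growing. At 5 °C/min, precursors spend 28 minutes between 200 and 340 °C. Nucleation probably begins there, where growth along one axis favors monoclinic rods. Capping the final temperature leaves that exposure in place.

Small, rounded crystals, by contrast, can be held tetragonal by surface energy. It follows that the precursors should spend as little time as possible in that interval, so the solvent must cross it alone.

She should therefore heat 10 g of degassed TOPO under argon to 340–390 °C. She then adds 2 mmol of each solid, premixed in a glovebox, in one portion with vigorous stirring and an argon counterflow. The flammable, corrosive vapors require a hood and shield. After a provisional two-hour hold, she cools to about 80 °C and washes with acetone.

The hotter end gives slightly smaller dots that remain tetragonal. Because the mechanism is inferred, she should verify the product by diffraction and look for an aspect ratio near 1.3 by low-dose TEM.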